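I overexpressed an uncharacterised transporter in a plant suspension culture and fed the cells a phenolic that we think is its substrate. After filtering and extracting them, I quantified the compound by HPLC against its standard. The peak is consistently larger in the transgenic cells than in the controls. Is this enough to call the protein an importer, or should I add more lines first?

Measure the phenolic plus its conjugates, in both cells and medium, before naming a direction. Plant cells often glycosylate phenolics quickly, so your peak may represent a small share of what they hold. An exporter can raise that free pool while draining the much larger glycoside store, and extra lines would repeat the misleading result.

Total the moles of all forms in cells (C) and medium (M), then compare C/(C + M) with controls. Given similar recovery, a lower value with more compound outside supports net export. The opposite supports import.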